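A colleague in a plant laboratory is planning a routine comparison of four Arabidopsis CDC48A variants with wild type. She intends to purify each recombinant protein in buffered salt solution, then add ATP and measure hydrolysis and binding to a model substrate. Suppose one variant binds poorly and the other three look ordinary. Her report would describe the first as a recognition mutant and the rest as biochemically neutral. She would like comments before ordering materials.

The assays suit the question, but all four verdicts would rest on one purification history. In the related yeast enzyme Drg1, ADP in the purification buffers changes mutant phenotypes even when assays contain ATP. It can restore binding to an apparent nonbinder or uncover elevated basal activity. Whether plant CDC48A behaves likewise is unsettled, so she should treat preparation as a variable.

The check is to purify wild type and all four variants without nucleotide and, in parallel, with 1 mM ADP in every buffer. The ordinary-looking three belong in it, as one unchanged variant cannot vouch for another. She should measure basal and substrate-stimulated hydrolysis in triplicate on at least two biological replicates, and follow binding and dissociation with 1 mM ATP before and during the run. Each variant is judged against wild type prepared the same way.

If her proposed labels are independent of preparation, both comparisons will agree and she can keep them. She should order for ten purifications per replicate and report each phenotype under the condition that produced it.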